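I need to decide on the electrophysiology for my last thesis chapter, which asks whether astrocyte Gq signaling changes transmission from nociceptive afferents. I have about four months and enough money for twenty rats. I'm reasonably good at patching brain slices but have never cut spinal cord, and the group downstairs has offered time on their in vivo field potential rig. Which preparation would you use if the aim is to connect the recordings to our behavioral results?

I'd use the in vivo rig to record C-fiber evoked field potentials, pairing the agonist with Aβ stimulation. Touch and movement input during astrocyte activation appears to set the direction of the effect, so agonist alone under anesthesia can depress transmission even if it sensitizes awake rats. You can record from the same adults you tested behaviorally, with local help, whereas learning to cut healthy adult cord with roots attached could consume most of your time and rats.

- Inject virus now, allowing three to four weeks for expression. Budget four rats for training, twelve for the Gq receptor (half paired, half agonist alone) and four for control vector, paired to check that stimulation itself does nothing.
- Test behavior first, dosing awake, then allow a week of washout.
- Under urethane (about 1.5 g/kg IP, terminal) or isoflurane, expose L4 to L5 and record 100 to 500 microns deep. Stimulate the sciatic nerve once a minute with 0.5 ms pulses at about twice C-fiber threshold.
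- Collect 30 stable minutes, give your behavioral agonist dose and follow C-fiber response area for two hours. For pairing, add five minutes of 50 Hz, 0.1 ms sciatic pulses at dosing, recruiting only Aβ fibers. Save the A-fiber response too, especially if your phenotype is allodynia.

Expect potentiation with pairing, but check your first few receptor animals, since this may differ in females or under urethane. Try applying agonist directly to the cord if no effect appears. Confirm afterward that each recording site lay within the transduced region.

Slices are better if you must distinguish presynaptic from postsynaptic mechanisms and have someone to teach you. Otherwise, book the rig now and ask to watch their next laminectomy.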